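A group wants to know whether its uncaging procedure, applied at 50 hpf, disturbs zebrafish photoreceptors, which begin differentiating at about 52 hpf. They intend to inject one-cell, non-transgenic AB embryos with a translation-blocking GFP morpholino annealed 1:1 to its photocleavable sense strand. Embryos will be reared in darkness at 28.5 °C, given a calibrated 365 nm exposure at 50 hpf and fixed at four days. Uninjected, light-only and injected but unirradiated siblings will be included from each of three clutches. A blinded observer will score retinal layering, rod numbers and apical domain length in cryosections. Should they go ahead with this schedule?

Light at 365 nm cleaves the sense strand, but it can also generate oxidative stress in a retina about two hours from photoreceptor differentiation. Is that a flaw in the timing? It is part of what the group wants to measure, and light-only siblings compared with uninjected ones will show it.

What does the duplex do besides wait to be uncaged? Injection can injure embryos, morpholinos can cause off-target toxicity, and imperfect annealing could leave some strand free early. The injected, unirradiated siblings share all of these. Cleavage fragments and newly released morpholino appear only with the full treatment, so harm requiring both injection and light can be distinguished from either alone.

The GFP sequence has no intended target in non-transgenic AB fish. That suits the purpose, since a real knockdown would be mixed up with any procedural damage. Dilution during growth would matter for demonstrating silencing, but no such claim is being made.

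Could eye pigment absorb some of the exposure? By 50 hpf it could, but the same shielding belongs to the procedure as applied at that age. Adding a pigmentation inhibitor would change the procedure and introduce its own effects on the eye.

Darkness prevents premature cleavage, while also removing light cues from the developing retina. Yet photoreceptors still differentiate in darkness, and all groups share the condition. Rearing at 28.5 °C keeps the stated ages meaningful, and siblings from three clutches keep parentage from masquerading as treatment.

Finally, fixation and freezing can shrink tissue and alter apical lengths, but they should act alike across groups, and the observer is blinded. By four days, layers, rods and apical domains are developed enough to score. A brief disturbance that fully recovered could be missed, but the endpoint addresses whether photoreceptors have formed normally by then.

Each plausible side effect is either shared by every group or separated by an existing control. They should go ahead with the schedule as written.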